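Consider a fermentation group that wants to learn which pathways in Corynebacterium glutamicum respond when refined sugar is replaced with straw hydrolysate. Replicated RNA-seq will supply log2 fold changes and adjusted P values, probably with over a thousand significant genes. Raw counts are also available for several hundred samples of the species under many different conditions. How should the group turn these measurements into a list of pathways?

Start from what sets a log2 fold change (LFC). It reflects the treatment and also the gene's general tendency to vary, its transcriptional plasticity (TP). In several bacteria, more plastic significant genes change more. In Mycobacterium tuberculosis, LFC ranking consequently favors habitually variable pathways. Both effects need checking in Corynebacterium.

A general tendency must be measured across many conditions, so take the large collection. Remove genes under 150 bp or never expressed, normalize by trimmed mean of M-values, and compute reads per kilobase per million (RPKM). Remove genes unexpressed in over 1% of samples or in the bottom 1% for Shannon diversity of RPKM across samples. Remove samples with over 5% of genes unexpressed.

Spread depends on expression level, so use log2(RPKM + 1) and fit standard deviation against mean by LOESS (span 0.7, degree 1). TP equals the residual plus the average fitted value.

Next, among genes with adjusted P < 0.05 in the hydrolysate comparison, compute the Spearman correlation between TP and |LFC|. If it isn't positive, use LFC alone.

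If it is, model the change expected from plasticity. Fit log10|LFC| against log10(TP) by LOESS (span 0.5, degree 1), separately for rising and falling genes. The residual e measures departure from that expectation. With m as the direction's mean fitted value, define

score = sign(LFC) × (10^e + 10^m).

State this formula, because the conventional 10^(e+m) weights enrichment differently. The correlation should now be near zero, and if it isn't, try another span first. Passing this check verifies only the arithmetic.

Finally, run preranked enrichment on the scores and on the same genes' LFC. At adjusted P < 0.1, label pathways gained, lost or consistent.

Nothing in this reasoning proves the scores more accurate, since a plastic gene's large response may matter greatly. The group should therefore report both rankings, confirm gains independently, and leave losses open.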